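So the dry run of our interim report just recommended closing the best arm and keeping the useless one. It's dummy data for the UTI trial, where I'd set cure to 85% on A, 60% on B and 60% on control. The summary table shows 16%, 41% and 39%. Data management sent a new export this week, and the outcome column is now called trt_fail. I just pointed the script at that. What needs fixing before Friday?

Your script is almost certainly counting failures as cures. Your settings imply failure rates of 15%, 40% and 40%, which closely match the table, so A looks worst.

Before Friday, I'd do the following:

1. Confirm with data management that trt_fail = 1 means failure, and ask how missing, indeterminate and pending outcomes are coded. Check whether failure includes dropouts or rescue antibiotics, since it may not be the exact opposite of protocol-defined cure.
2. If it is, derive cure = 1 - trt_fail once at import, keeping missing values missing. Leave the priors and decision rules on the cure scale, so nothing gets flipped twice.
3. Cross-tabulate cure against trt_fail by arm, including missing values, and compare patient counts with the previous export.
4. Rerun the whole report. You should see 84%, 59% and 61%, with A retained and B closed if it meets your futility rule. If the rates are right but A still closes, check the direction of the comparison and the arm labels.
5. Make the script stop on unexpected columns or codes, and keep this dataset as a test with a known answer.

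If data management can't confirm in time, check a few patients against your original dummy data, or use the previous export for the dry run. Get the export specification frozen before the real interim.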